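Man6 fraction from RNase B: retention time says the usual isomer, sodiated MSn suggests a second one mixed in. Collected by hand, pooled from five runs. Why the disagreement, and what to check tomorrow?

My best bet is that both results are right, and you have mostly the usual isomer with a little of another. RNase B contains minor Man6 isomers, and retention time only identifies the main component. Five manual cuts make it easy to catch a neighbor, especially on graphitic carbon, where each unreduced isomer gives two anomer peaks that can overlap with another's.

The next possibility is that the MSn is misleading you. Sodiated glycans can reach the same fragment mass by several routes, so a pure isomer can give ions that seem diagnostic of another. For example, a 1-6 linked reducing mannose normally loses 60, 90 and 120 Da at about 5:3.5:1, but nearer 4:6:1 if its 3-arm was removed last, which looks like added 1-3.

I'd check in this order tomorrow:

- Overlay the five collection traces with their cut times. Drift or a shoulder within one window points to collection.

- Look for sodiated Man7 at m/z 1581.5 alongside Man6 at 1419.5, assuming they are unreduced and unlabeled. If it's there, soften the source and see whether the suspect ions fall relative to the others.

- Run an authentic standard of the usual isomer through the identical MSn path, since ratios can vary with route and instrument. If it gives the same ions at similar ratios, you have no evidence for a second isomer, and those ratios become your background. This is the quickest decisive test. If your evidence is extra 90 Da loss, also try removing the 3-arm first and the core GlcNAcs last. A return to the normal pattern points to the route, though it can't exclude a minor isomer.

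- Reinject a little of the pool on carbon with a shallow gradient. If it's unreduced, reduce that aliquot with borohydride first to collapse the anomers, and follow m/z 1421.5. A second peak with different fragments confirms a mixture.

If it is mixed, collect narrower cuts and check each before pooling. Estimate the proportions from LC peak areas, because isomers give different fragment yields.

If it stays ambiguous or you have no standard, try negative-ion MS/MS. The usual isomer gives D-type ions at m/z 647 and 629, whereas an extra mannose on the 6-arm shifts them to 809 and 791.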